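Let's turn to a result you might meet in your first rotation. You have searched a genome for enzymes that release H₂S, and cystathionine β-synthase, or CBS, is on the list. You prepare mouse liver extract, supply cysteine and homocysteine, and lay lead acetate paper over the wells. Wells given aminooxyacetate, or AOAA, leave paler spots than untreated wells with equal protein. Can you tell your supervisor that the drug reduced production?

With bacteria, you would pause. Their supposed CBS is often CysK, a cysteine synthase that consumes sulfide, and AOAA can darken the paper, probably by disabling that sink. But this extract comes from a mouse. Mammals have true CBS and lack CysK and CysM, so the ordinary reading holds.

Measure the unsaturated spots, subtract extract-free blanks, convert with a standard curve and divide treated by untreated values. Then report reduced H₂S production. As always, call it AOAA-sensitive production, since the drug also inhibits the liver's cystathionine γ-lyase.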